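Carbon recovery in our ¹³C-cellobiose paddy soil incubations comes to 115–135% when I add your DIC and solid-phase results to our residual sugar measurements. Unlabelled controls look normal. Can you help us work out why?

The likeliest cause is double counting. If the soil was dried with its porewater, the solid-phase result already includes residual sugar and, unless acidified, some DIC. Adding the dissolved pools then counts that label twice. I can't see the results or preparation records here, but the clue would be an excess that is largest early and shrinks as sugar disappears. Compare rinsed and unrinsed portions of one sample, or subtract the label in the retained porewater using wet and dry weights.

Next, check whether the sugar assay measures only your substrate. Anthrone, phenol-sulphuric acid and reducing sugar assays also detect native carbohydrates, and ferrous iron from paddy soil can interfere with reducing sugar methods. Run a time-matched soil blank without cellobiose and a spiked extract. If either is off, use chromatography for cellobiose and glucose, ideally with mass spectrometry to distinguish the label.

Stored DIC vials could also give an early excess. Even mercuric chloride may not stop slurry microbes, so label counted as sugar in a frozen aliquot can become DIC in its paired vial. Exclude and report vials whose excess ¹³C exceeds that lost from the sugar by more than measurement error. To see whether this happens in your soil, add label to fixed water from a live incubation and compare immediate analysis with full-length storage. If labelled DIC rises, improve fixation or shorten storage.

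A roughly constant excess points instead to the dose or arithmetic. Measure the stock's carbon concentration, confirm its enrichment and labelled positions, and recalculate one bottle by hand in micromoles of excess ¹³C. Use atom fractions, since delta values are not linear at high enrichment. Check wet versus dry soil mass, and remember that cellobiose has twelve carbons while glucose equivalents have six.

If those pass, ask for an enriched reference to be run across your samples' range. Normal unlabelled controls confirm the baseline, but cannot reveal calibration errors at high enrichment or double counting of label.

The quickest test for everything except respiration in storage is to spike sterilised soil in triplicate, process it immediately, and analyse the stock alongside. Sugar near 100% plus substantial label in the solids indicates overlap, while sugar alone above 100% implicates the assay or dose. For the next batch, I'd build the balance from headspace CO₂ and methane, DIC, total dissolved organic ¹³C including rinses, and rinsed solids, treating sugar as a subset of the dissolved pool.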